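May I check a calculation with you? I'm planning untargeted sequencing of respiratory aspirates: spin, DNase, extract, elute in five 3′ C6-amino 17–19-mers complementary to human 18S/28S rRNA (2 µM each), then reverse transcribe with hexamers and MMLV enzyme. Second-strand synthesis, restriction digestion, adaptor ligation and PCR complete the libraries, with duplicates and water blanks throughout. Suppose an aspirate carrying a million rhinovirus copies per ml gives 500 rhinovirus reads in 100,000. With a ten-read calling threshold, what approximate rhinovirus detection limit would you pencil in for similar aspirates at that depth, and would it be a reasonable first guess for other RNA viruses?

Your example gives one rhinovirus read per 2,000 copies/ml. At 0.5% of the library, viral reads should fall roughly in proportion to load against a similar background.

The spin discards cell-associated virus, DNase spares RNA, and extraction and copying lose more, but your calibration already includes those losses. Could templates run out? At 20,000 copies/ml, an assumed 100 µl input holds 2,000 genomes, so even a few percent recovery leaves dozens.

The blockers could bind viral RNA and stall reverse transcription. However, a close 17–19-base match is improbable in such small genomes, and short partial matches bind weakly. Hexamers prime throughout, so an occasional blocked site would cost little.

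Digestion matters more, because only suitably sized fragments with two ligatable ends amplify. A four-base cutter averages roughly 30 sites per 7 kb, so most viruses will yield several, although a genome poor in that site could fare much worse.

I would pencil in 2 × 10⁴ copies/ml, where you expect ten reads and would call about half the samples, or roughly 3 × 10⁴ for 95% detection from read sampling alone. That is a reasonable order-of-magnitude first guess for other RNA viruses, and a virtual digest will flag likely exceptions.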